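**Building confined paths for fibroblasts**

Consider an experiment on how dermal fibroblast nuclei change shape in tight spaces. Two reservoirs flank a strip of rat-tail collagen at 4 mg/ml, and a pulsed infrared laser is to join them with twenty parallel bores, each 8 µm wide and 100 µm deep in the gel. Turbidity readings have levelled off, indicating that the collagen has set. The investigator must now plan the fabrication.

Store the set gel, fully hydrated, for roughly 24 hours before making any bores. Although the turbidity plateau invites an immediate start, it does not show that the matrix can retain a cavity. Femtosecond pulses form each bore by expanding a gas bubble, and a young matrix closes behind the shrinking gas. Day-old collagen of this composition keeps its lumen. Further crosslinking may be responsible, but the evidence is qualitative and the shortest adequate delay is unknown. Identical bores made at a range of ages will establish it locally.

The remaining work follows from that schedule. Cast onto surfaces primed with aminosilane and then glutaraldehyde for adhesion. Next day, calibrate at the intended 100 µm depth, raising the ratio of power to scan speed until fine tracks become lumens of about 8–10 µm. Write the array and allow up to two hours for the gas to disperse. Finally, size the bores by confocal reflectance and demonstrate flow with half-micron fluorescent beads before fibroblasts can plug them.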